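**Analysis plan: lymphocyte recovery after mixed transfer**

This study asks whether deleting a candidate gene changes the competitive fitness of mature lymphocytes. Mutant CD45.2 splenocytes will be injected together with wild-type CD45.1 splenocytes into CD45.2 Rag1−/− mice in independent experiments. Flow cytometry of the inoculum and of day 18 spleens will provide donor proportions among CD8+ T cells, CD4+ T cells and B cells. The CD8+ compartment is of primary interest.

Testing against the input ratio alone could declare a CD8+ defect where none exists, or hide a true advantage. Congenic background can leave normal CD45.2 CD8+ cells two- to tenfold behind in these hosts without disturbing CD4+ or B cells, so those lineages cannot serve as controls.

Each experiment will therefore include recipients of wild-type CD45.2 littermate cells mixed with the same competitors, matched for host, sex, dose and harvest day. Because the bias is variable and only narrowly documented, our own controls will determine the baseline and sample size.

For every recipient and lineage, L will be log2 of the harvest CD45.2/CD45.1 ratio minus log2 of that lineage's input ratio. The primary estimate will be mean mutant L minus mean control L, with a 95% confidence interval and experiment as a block. We assume multiplicative marker and gene effects.

Any effect will be checked with reversed markers. Claims about expansion will require absolute counts and division and death measurements. Skews from runs lacking controls will be reported as confounded.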